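The opening steps of a process can look healthy when its end is out of reach.

Fly larvae short of moulting hormone may manage one moult when fed cholesterol, probably through leftover enzyme activity, and then stall. Scoring that moult as a rescue wrongly suggests that cholesterol supply was the problem.

Likewise, drug-treated Leishmania parasites can keep out a dye that marks dead cells, while their cultures mostly fail to regrow. Both tests ask less than the outcome demands.

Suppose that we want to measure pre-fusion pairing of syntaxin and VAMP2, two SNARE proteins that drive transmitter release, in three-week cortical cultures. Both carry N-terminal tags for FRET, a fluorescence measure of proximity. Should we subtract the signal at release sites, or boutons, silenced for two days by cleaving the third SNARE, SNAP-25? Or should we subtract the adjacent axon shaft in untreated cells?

The first option assumes that an undemanding signal disappears with the full function, though it can easily persist. Proximity is our single moult or excluded dye, and release is maturity or regrowth. Subtracting silenced boutons would remove the very pairing we want.

Cleavage nearly erases post-fusion complexes and shaft signal, yet boutons stay about 16% bound, probably as two-protein complexes fostered by the release site. So use the shaft, where post-fusion complexes are about equally abundant. Choose stretches without docked vesicles and subtract bouton by bouton, expecting 10–14 points. Silenced boutons should sit slightly above that difference.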